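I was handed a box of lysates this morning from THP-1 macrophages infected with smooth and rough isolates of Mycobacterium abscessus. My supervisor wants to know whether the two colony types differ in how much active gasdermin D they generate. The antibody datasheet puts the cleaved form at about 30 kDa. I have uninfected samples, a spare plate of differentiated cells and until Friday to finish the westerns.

That datasheet size won't be enough. Mycobacterial infection of THP-1 cells can give two closely spaced bands, with only the upper matching the pore former. Borrowing another antibody wouldn't help, since it can see both too. If I summed them, a difference in the lower band could masquerade as a difference in activation.

So my spare plate gets 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. I'll run its lysate between the isolates, spread the 30 kDa region well, and measure only the co-migrating band against actin. The pattern is thinly documented, so that lane decides.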